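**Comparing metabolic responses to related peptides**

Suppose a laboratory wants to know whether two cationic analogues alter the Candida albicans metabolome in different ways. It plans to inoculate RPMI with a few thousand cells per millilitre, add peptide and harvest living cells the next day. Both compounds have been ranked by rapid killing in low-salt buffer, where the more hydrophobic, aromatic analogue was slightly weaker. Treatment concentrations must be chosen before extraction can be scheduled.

Comparable profiles require comparable stress, which a shared salt correction cannot guarantee. A salt-sensitive analogue may need tens of times its buffer killing concentration to inhibit growth. A tolerant one may need no increase, because sparse cells and longer exposure offset its small loss, so its sublethal dose can be lower than its buffer value. Measure each concentration giving 90% XTT inhibition under the final conditions, then start at one quarter to one half. These fractions are provisional, so verify partial growth and mostly intact membranes before extracting metabolites.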